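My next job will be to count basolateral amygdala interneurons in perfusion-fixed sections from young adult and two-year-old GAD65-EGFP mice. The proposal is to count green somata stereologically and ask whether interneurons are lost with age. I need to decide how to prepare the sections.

Green alone can't define my count. In slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, many green cells in this region are principal neurons, with roughly a third staining for CaMKII. That figure is unproven for aged or perfused tissue, so I'll start by measuring mine. I'll co-stain for CaMKII and GAD67 in about three mice per age, check that surrounding principal neurons stain well, and score about 100 green cells each for CaMKII without GAD67. In the main comparison, a green soma will enter my interneuron tally only if GAD67 confirms it.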